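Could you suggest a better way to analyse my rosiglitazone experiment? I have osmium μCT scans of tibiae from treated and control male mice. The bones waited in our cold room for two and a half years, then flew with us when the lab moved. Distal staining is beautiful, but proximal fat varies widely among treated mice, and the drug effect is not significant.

Most people would first normalise to marrow volume, but that cannot restore lost fat. Long-stored, flown tibiae can split proximally and spill marrow, hiding a drug effect while distal staining stays beautiful. The cause is unproven, so look for the damage itself. With groups concealed and the faint cortex visible, search every bone's cross-sections for a broken wall with missing or escaping marrow. Within each treatment, compare ruptured and intact bones, expecting lower proximal and total fat but similar distal fat. Then test proximal and total effects using intact bones alone.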